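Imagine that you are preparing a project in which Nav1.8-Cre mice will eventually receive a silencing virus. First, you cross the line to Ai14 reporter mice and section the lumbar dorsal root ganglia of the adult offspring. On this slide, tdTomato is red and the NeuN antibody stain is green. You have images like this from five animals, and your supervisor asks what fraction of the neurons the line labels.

These images arise because Cre removes a stop cassette from a reporter gene in the mouse's own genome. A strong promoter then drives soluble tdTomato, which builds up and fills the cell body.

Now, when should you distrust a count based on fluorescent protein? Think of a tagged membrane channel, GluCl for instance, delivered by intrathecal AAV. There may be so little in each neuron that an antibody cannot sort the cells reliably. You would then turn to in situ hybridisation for the tag's message, judge it against a negative-control probe, and check leak in injected mice lacking Cre.

Our red signal comes from Ai14, though, and it is abundant. So go ahead and count it. Keep the exposure constant, outline a few hundred NeuN-positive cells per mouse in well-spaced sections, and mark those filled with red. Divide red neurons by total neurons, then average your five animals. That gives you the fraction with a history of Cre activity. How many neurons the virus reaches will be a separate measurement.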